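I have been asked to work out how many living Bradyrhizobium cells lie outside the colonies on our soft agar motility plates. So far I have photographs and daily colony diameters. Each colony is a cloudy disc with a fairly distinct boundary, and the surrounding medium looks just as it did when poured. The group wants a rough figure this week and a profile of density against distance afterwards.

My first impulse is to call the boundary 10⁷–10⁸ cells/ml, like faintly cloudy broth, and decay exponentially to about 10⁵ a few millimetres away. That could leave me 100-fold short. Broth visibility need not carry over to a thin, hazy gel, and swimmers may run ahead of the front, so my diameters cannot fix the tail's length.

For B. diazoefficiens in 0.35% agar at about ten days, my provisional answer should be 10⁷ CFU/ml at 4 mm out and 10⁸ between colonies. That guidance is limited to one strain and says nothing about reach, so I need a pilot transect extending until counts become undetectable.

I will sample inward, mixing 100 µl of agar with 900 µl of diluent by vortexing for 30 seconds, shaking for 10 minutes and vortexing again. Triplicate 20 µl drops will span 10⁻² to 10⁻⁶ overall, or 10⁻⁸ for turbid agar. After five days I will divide colonies by 0.02 ml times the total dilution. If outer counts look like carryover, I will look for fluorescently tagged cells there before discarding anything.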